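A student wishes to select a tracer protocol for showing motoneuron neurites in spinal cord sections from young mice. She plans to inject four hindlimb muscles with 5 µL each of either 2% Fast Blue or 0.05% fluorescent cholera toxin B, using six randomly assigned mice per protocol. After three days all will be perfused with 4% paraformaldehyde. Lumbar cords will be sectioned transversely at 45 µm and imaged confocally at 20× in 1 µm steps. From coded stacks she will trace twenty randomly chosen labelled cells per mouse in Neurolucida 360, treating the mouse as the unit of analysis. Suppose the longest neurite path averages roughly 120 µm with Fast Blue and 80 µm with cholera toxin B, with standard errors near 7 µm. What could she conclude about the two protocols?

The obvious reading is that the Fast Blue protocol reveals longer stretches of neurite, by about 40 µm or 50%. The standard error of that difference is about 10 µm, giving a 95% confidence interval of roughly 18 to 62 µm with six mice per group. Random assignment, coded stacks and analysis by mouse make this a sound comparison.

What might undo it is that a 45 µm section cuts through motoneuron dendrites, which extend for many hundreds of micrometres. The traced length therefore depends on where a process leaves the section as well as on how far the label is visible. However, both groups are cut in the same plane and at the same thickness, and cells are chosen at random. Truncation should tend to cap the longer paths and narrow the gap, so it does not explain the advantage for Fast Blue. The different concentrations are also no obstacle, because she is choosing between complete protocols, and concentration is part of each.

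The straightforward reading holds. Three days after injection, 2% Fast Blue shows longer traceable neurites in these sections than 0.05% cholera toxin B, and it is the better choice for her purpose.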